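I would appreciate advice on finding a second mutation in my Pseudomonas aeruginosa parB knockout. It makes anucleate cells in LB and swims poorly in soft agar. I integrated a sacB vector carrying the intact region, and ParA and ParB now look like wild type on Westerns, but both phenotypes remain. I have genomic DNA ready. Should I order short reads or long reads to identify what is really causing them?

Hold the order, because your observations do not yet point to another mutation. A parB integrant can have convincing bands for both proteins without recovering segregation or motility. Partitioning is sensitive to too much or too little of either partner, and a blot averages away small imbalances and timing differences. That explanation is unproven, and the integrant evidence covers just one allele and background, but you can settle your own case directly.

Grow the integrant without selection for the vector, then plate on sucrose. The second crossover can leave either allele, so screen by PCR and sequence the region. Keep clones with one wild-type locus and no vector or knockout allele.

Grow these beside the parent, knockout and integrant, and harvest at the same growth phase. Count at least 5,000 stained cells to support full rescue, and assay swimming and swarming separately.

If the revertant recovers, the cause lies in the replaced region, although effects on ParA or neighboring genes remain possible. If a verified revertant stays defective, genome sequencing becomes worthwhile.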